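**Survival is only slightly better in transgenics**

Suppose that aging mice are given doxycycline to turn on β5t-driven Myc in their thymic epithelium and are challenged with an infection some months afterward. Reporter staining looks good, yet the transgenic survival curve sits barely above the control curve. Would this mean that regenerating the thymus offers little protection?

That conclusion does not follow. Only around a third of mice regain a large thymus after two weeks of induction, and good labeling occurs with or without regrowth. The pooled curve mostly reflects nonresponders.

Necropsy cannot reliably separate them after an infection such as *T. gondii*, which rapidly shrinks the organ. Use uninfected mice to measure your response rate and match ultrasound volumes to cell counts. Then repeat with at least triple the number of responders required, classify by scan before challenge, and draw separate curves for enlarged, unenlarged and control mice.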